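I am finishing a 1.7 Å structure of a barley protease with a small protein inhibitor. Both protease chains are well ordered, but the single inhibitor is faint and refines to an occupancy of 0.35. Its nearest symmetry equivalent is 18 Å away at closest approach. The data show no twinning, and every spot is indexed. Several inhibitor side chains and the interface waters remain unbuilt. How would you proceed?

Build the inhibitor in your present cell and refine it at partial occupancy. Give the chain one group occupancy, and check that its B factors at the interface resemble those of the protease atoms it touches, since occupancy and B are correlated. In Coot, lower the 2mFo−DFc contour to roughly a third of your usual level, and add side chains where difference density and sensible rotamers agree. Accept waters only with plausible hydrogen bonds, and give those that depend on the inhibitor its occupancy. Check doubtful regions with an omit map, then validate geometry and R-free as usual.

An occupancy near one-third needs more elaborate handling when the molecule overlaps its own symmetry mate. Two equally weak images then fill the same space, no contour distinguishes them, and rebuilding in a temporary tripled cell can pull them apart. Your inhibitor is 18 Å from its nearest equivalent, so its density is a single faint image. A supercell would have nothing to separate and would only add model bias.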